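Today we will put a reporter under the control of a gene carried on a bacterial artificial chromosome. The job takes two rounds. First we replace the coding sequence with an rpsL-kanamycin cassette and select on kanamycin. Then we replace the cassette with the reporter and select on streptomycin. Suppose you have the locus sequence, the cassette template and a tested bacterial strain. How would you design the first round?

Nearly everyone starts by drawing the cassette's arrow the same way as the gene's. It brings its own promoter and will soon be gone, so why should it matter? But between rounds, E. coli has to copy that intermediate for many generations, and orientation can determine whether you recover it intact. Picking more colonies will not rescue a design that cannot be maintained.

Human transthyretin is the example to remember. There, the cassette fails in the gene's direction and works when reversed. Transcription into neighboring DNA might be responsible, but nobody knows, and one locus does not establish a universal rule.

So decide before you buy primers. At transthyretin, reverse the cassette. At an untested locus, build both versions by keeping the homology arms and trading the cassette-binding ends between primers. If you can afford only one, opposite is a weakly supported default. Check both junctions, run a digest, retransform and regrow. Take forward the version that remains intact and streptomycin-sensitive. Your reporter, of course, always points with the gene.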